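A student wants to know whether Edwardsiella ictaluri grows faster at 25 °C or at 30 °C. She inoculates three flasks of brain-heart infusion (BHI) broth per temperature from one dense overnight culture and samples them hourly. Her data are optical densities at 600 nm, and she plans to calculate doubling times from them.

**What would a hasty review get wrong?** It might reject her curves because this species can be undercounted on BHI, although that problem concerns agar.

**When does the problem arise?** On ordinary BHI agar, E. ictaluri can form patches instead of colonies, probably because peroxide stops isolated cells from growing. Counting plates then need bovine liver catalase at 100 U/mL, including those used to judge selective agar.

**How should she proceed?** She measured broth turbidity, so nothing calls for catalase. She should fit ln(blank-corrected optical density) against time during exponential growth and divide ln 2 by the slope.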